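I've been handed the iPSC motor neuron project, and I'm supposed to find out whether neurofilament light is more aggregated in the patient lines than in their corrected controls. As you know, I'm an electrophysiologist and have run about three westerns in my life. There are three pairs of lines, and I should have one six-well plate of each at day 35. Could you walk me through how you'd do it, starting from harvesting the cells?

I'd split each lysate into Triton-soluble and insoluble fractions and blot both. Normal assembled neurofilaments also pellet, so this signal could fall even as aggregates increase. You'll need harsher washes and staining to judge aggregation. Practise on spare cells, then process each pair together.

- Rinse gently with cold PBS, since neurons lift easily. Scrape two wells per sample into 150 µl total of 1% Triton X-100, 50 mM Tris pH 7.5 and 150 mM NaCl, with protease and phosphatase inhibitors.
- Leave on ice for 30 minutes, equalise protein concentrations by BCA assay, and save 20 µl as input.
- Spin equal volumes at 20,000 g for 30 minutes at 4 °C and keep the supernatant. Point the hinges outwards, as pellets may be invisible.
- Wash the pellet, split it and respin. Wash one half in 1 M NaCl, then twice in 0.5% sarkosyl, ultracentrifuging each time with help (130,000 g, 45 minutes, 4 °C). Filaments may survive this, so first check on spare cells that normal NfL clears while a known aggregate stays. Otherwise, rely on staining.
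- Sonicate each pellet in 50 µl of 8 M urea with 2% SDS. Don't boil it, because hot urea modifies proteins.
- Add reducing sample buffer and run about 10 µg of input alongside matching proportions of each fraction on a 10% gel.
- Transfer, stain for total protein, block and probe overnight for NfL (about 68 kDa).

Compare harsh pellet/input within each pair using unsaturated exposures. Your n is three pairs, however many wells you use. Of the remaining wells, freeze two as backup and fix two for NfL staining, scoring accumulations blind.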